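Measuring KIM-1 in the fluid leaving a kidney chip is meant to reveal whether a compound injures the cells. For this marker to appear, though, cells must produce it and release it. Some compounds kill without raising it, possibly by hindering release, so dead cells have to be counted directly.

The general point is that a chain of events between an effect and its signal can break while the effect remains.

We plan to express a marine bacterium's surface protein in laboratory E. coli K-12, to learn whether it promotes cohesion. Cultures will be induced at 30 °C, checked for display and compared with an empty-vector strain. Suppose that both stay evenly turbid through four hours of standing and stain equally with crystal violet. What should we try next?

These assays also put intermediate events between the property and the reading.

| Part | Kidney chip | Bacteria |
|---|---|---|
| Property sought | Injury | Cohesion |
| Signal | Marker in outflow | Clearing or stain |
| Also required | Production and release | Sinking clumps or surface attachment |
| Possible false verdict | Harmless compound | Inactive protein |

A protein missed by both assays may still make packed cells resist separation. Evidence comes from one marine strain, so in E. coli this is a possibility to check by timing the dispersal of a pellet.

- Dilute late exponential cultures to OD600 0.5, and spin 5 mL at about 3,200 × g for five minutes.
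- Roll at 33 rpm without removing the liquid or resuspending the cells.
- Track OD at the top for two hours, adjusting spin and timing until the control rises gradually.
- Resuspend fully at the end to check that total OD matches.
- Compare areas under the curves from at least three independent experiments, reading a smaller area as greater resistance to dispersal.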